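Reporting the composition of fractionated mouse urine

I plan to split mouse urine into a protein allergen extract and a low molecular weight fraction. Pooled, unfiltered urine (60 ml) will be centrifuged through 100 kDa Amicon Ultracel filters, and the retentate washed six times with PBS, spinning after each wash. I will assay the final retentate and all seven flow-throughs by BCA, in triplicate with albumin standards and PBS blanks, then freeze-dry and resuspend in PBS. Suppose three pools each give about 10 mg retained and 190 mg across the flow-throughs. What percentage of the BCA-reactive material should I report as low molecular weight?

You should not report a low molecular weight percentage from this separation. The arithmetic gives 190/200, or 95%, but that is only the share of recovered BCA-reactive material that passed a 100 kDa membrane.

The cutoff is far too high for your purpose. Mouse urinary protein is dominated by the major urinary proteins, including the principal allergen Mus m 1, at about 19 kDa. These pass readily through a 100 kDa filter, and six washes will carry nearly all of them into the flow-through. Even albumin, at about 66 kDa, may partly pass. Your supposed low molecular weight fraction would therefore contain most of the allergen. The 10 mg retentate would be enriched in large proteins such as uromodulin, along with aggregates and debris from the unfiltered urine.

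BCA cannot sort this out afterwards, because it responds to intact proteins, peptides and small reducing substances such as uric acid. The 190 mg is a mixture of these, expressed as albumin equivalents. Agreement among three pools would only show that the separation is reproducible.

Clarify the urine and use a 3 kDa membrane, which is comfortably below the size of Mus m 1, with the same washing scheme. If you have already collected the flow-throughs, you can pool them and refilter at 3 kDa. Check both fractions by SDS-PAGE or a Mus m 1 immunoassay, expecting the allergen in the retentate and essentially none in the filtrate.

Then multiply each concentration by its fraction volume, and divide the summed filtrate amount by the total recovered, including the original retentate if you refiltered. Report that as the percentage of BCA-reactive material passing a nominal 3 kDa filter. For the present design, the accurate statement is that 95% passed a 100 kDa filter, including the major urinary proteins.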